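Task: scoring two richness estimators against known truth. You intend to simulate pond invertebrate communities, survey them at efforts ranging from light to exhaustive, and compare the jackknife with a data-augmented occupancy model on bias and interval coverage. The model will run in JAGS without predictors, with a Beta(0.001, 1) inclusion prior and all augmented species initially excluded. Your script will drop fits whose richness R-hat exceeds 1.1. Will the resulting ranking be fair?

Fault: The filter can distort the ranking. In this setup, the worst richness R-hat values belong to surveys that miss few or no species, commonly exceeding 1.5 and sometimes reaching infinity. Dropping them removes many of your most complete surveys. Long reruns can leave the problem intact.

Checks: For each flagged fit, add a chain that starts with the augmented species included, using the same burn-in. Tabulate richness chain by chain. Examine the community-level occupancy and detection parameters separately. They usually converge, which locates the trouble but does not validate the richness interval.

If those parameters have converged and every chain settles near the observed count, leaving it only briefly, score the fit and record its R-hat. If chains hold different values for long stretches or depend on their starts, mark the interval as untrustworthy. Summing the inclusion indicators out of the likelihood is the first thing to try, though it may not help.

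Action: Remove the automatic filter. Compare both estimators on identical datasets, and print the fraction of stuck fits beside the scores at each effort level.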